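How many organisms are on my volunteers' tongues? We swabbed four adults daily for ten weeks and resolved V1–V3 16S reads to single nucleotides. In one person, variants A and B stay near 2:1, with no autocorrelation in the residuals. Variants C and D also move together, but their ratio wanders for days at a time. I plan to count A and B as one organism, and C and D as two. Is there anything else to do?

Most bacterial genomes carry several 16S copies, which usually differ by around 1% or less. That gives you a test that dynamics cannot supply. A and B could be unrelated neighbours growing in step, and C and D could share cells in several strains that carry them in different proportions.

Confirm that each correlation appears in both raw counts and relative abundances. Then classify all four with the Human Oral Microbiome Database, calculate identity within each pair, and BLAST them against whole genomes of those taxa and their relatives. A database with one sequence per species will hide the copies you need.

If A and B fit different taxa and match each other's genomes poorly, count two, however steady the ratio. If C and D occur exactly at different loci of one genome and track tightly, count one and mention possible strain turnover. If a similar pair never appears together, give both counts, since reference collections are incomplete.

This approach has had little validation. Check any merge against the genome's copy ratio, and look for swabs where one partner is abundant alone.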